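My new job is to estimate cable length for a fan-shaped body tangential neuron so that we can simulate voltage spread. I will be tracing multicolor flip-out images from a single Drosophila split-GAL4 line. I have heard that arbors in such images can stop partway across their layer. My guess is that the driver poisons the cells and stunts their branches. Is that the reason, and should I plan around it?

Toxicity is possible, but nobody has shown it, and the reporter might simply leave intact branches unfilled. Partial arbors do occur in at least one line, reportedly in types that look complete elsewhere. Either cause would make me underestimate cable, however many cells I traced. So I will compare arbor width over layer width for known layer-spanning types in my line and an unrelated one, using the same reporter. I will also look for my neuron with another driver or in electron microscopy. Until a partial shape is confirmed, I will simulate both partial and full arbors and keep only the conclusions they share.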